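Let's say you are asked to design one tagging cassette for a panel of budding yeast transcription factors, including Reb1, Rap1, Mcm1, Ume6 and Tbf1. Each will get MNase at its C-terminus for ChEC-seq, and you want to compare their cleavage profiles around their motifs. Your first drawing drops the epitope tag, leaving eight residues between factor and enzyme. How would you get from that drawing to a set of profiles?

A ChEC-seq map records cuts, so a bound factor is visible only if its fusion actually cleaves DNA. And the same linker can serve one factor and fail another. Going from 33 residues to eight leaves Reb1's pattern essentially unchanged, as it does Abf1's. Rap1 cuts strongly with 33, but people's experience at the bench is that you should expect nothing detectable with eight. We don't know why, so you cannot sort the rest of your panel by predicted distance from DNA.

So, first, put the triple FLAG tag back, because it accounts for much of the standard linker. Your common cassette should carry MNase residues 83–231 after the full 33 residues, as in pGZ108. Also make a strain expressing free nuclear MNase at least as highly as the factors.

Second, suppose you still want short versions. Reb1 can have one, and Rap1 stays long. For each of the others, take sequence-verified long, short and free MNase strains, and run their DNA on a gel before and 2.5 minutes after calcium. If both fusions smear more than the control, pick either. If only one does, pick that. If neither does, look at expression, permeabilisation and longer digestion, then try the other end of the protein.

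Third, collect your sequencing samples. Give the cells 0.1% digitonin for 5 minutes at 30°C, and start cutting with 2 mM calcium chloride. Stop aliquots with an equal volume of 400 mM NaCl, 20 mM EDTA, 4 mM EGTA and 1% SDS. Run a short time course with the control, using about 30–40 seconds for strong sites of abundant factors, as background gains on signal afterwards.

Finally, sequence the small fragments. Multiply end counts at each base by genome size over mapped fragments, subtract the equally normalised control, and average across 100 bp windows centred on oriented motifs. For the shared cassette, order 33 residues.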